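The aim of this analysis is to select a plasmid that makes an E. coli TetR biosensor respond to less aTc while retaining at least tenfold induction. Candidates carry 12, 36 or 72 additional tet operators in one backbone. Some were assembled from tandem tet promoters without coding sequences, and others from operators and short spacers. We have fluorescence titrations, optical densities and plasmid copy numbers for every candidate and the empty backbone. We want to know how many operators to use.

A single regression on operator count would tend to understate the effect of bare arrays and overstate that of promoter arrays. Bare operators sequester TetR more effectively, even when the competing promoters lack genes, so pooling could recommend a bare array that leaks too much.

We will therefore analyze the architectures separately. Sites per cell will equal repeats × operators per repeat × plasmid copy number. Background-corrected fluorescence per optical density will be fitted to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Fold induction is (1 + α)/α. We will withhold K for nearly flat curves and add lower doses wherever the rise was missed.

At matched site counts, we expect bare arrays to show lower K, greater leak and lower fold induction. Because this ranking rests on limited evidence, we will plot each quantity against sites per cell and estimate relative potency from counts giving equal effects. The recommendation will specify both the architecture and its shortest adequate length.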